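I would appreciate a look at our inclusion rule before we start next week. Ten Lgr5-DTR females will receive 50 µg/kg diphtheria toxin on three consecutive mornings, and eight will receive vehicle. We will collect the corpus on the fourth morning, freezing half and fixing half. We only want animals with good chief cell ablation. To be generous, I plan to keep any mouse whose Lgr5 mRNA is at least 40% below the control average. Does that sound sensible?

The three days between first dose and harvest are what stand out. That is long enough for stromal Rspo3 to rise and, apparently, induce Lgr5 in surviving gland and isthmus cells. The decrease can disappear altogether, so even your lenient rule could discard mice with hardly any chief cells. An Lgr5 in situ probe has the same weakness.

Keep your schedule, but write the rule around the fixed half. Label gastric intrinsic factor (GIF), GSII and Ki67, then count GIF+ cells in vertically cut glands from equivalent corpus sites. Tally GIF+GSII+ cells separately. Score each female as 1 − (GIF+ cells per gland ÷ vehicle mean).

Include those with almost no basal GIF+ cells, as long as controls stain normally. Try 80–90% depletion as a provisional cutoff and refine it in a pilot. Verify cell loss histologically, and expect higher Ki67 and Rspo3 with lower Gif mRNA.

Run Lgr5 in that pilot too. The evidence is slim and labs disagree, so see how it behaves in your colony.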